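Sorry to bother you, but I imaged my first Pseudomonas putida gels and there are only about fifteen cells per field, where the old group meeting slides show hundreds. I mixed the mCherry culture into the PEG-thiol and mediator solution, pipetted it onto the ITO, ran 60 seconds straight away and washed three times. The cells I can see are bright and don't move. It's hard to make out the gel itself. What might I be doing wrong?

My best bet is that you simply had too few cells in the mix, especially if you added the culture without concentrating it. Bright cells that stay still after three washes are encouraging, and PEG gels are transparent, so it's normal to struggle to see them.

First check that the old slides used a similar field size and show fresh gels. A lower magnification, a confocal projection or overnight growth could each explain the whole difference.

If the images are comparable, you need about ten to twenty times more cells. Spin the culture at around 4,000 g for five minutes, wash twice in deposition buffer, and resuspend in a small volume. Use the group's old density if it's recorded. Otherwise, try final OD600 values of 0.5, 2 and 5, keeping the final PEG and mediator concentrations at the recipe values. Ask whether the group waited before depositing, too. Letting the cells settle on the ITO for 15 to 30 minutes can trap several times more, so keep that delay consistent.

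The other possibility is that the gel never formed or washed off, leaving a few cells stuck to the ITO. You can check by focusing upward from the surface: cells held still at several heights mean you have a gel, while a single plane suggests little or none. A scratch with a pipette tip should also leave a visible edge.

If the gel is thin or missing, make fresh PEG-thiol solution, check that adding the culture didn't overdilute it, and confirm that current flows at the protocol's potential. If you're using ferrocenedimethanol at about 2 mM or less, try 5 mM, since even modest numbers of bacteria may consume the oxidized mediator before it crosslinks the PEG. Then try 120 seconds and add the washes gently beside the electrode. Including 1 µm green fluorescent beads in one sample will make the gel much easier to find.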